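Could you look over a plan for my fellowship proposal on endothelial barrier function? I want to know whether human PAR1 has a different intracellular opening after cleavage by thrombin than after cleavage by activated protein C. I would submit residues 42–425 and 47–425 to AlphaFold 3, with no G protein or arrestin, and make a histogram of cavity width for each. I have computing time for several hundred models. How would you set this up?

I would spend the first runs finding out where the C-terminus lands. Given human PAR1 by itself, AlphaFold 3 frequently threads the disordered tail into the very cavity you want to measure, so your histograms could mix filled and empty sites.

Start with five seeds per form, giving 25 models each, and tally those with tail residues inside. If you see none, carry on with your sequences and check the finished set too.

If you see some, resubmit those seeds as residues 42–390 and 47–390. You need fresh predictions, because trimming finished files changes no other coordinate. That endpoint falls after helix 8, the small helix following the final transmembrane span. See that it stays helical and that a neighboring endpoint behaves similarly.

Next, overlay the long and short versions' distributions for two alpha-carbon distances, 200 to 314 and 290 to 375, noting how many models are narrow. With the tail absent, the thrombin form is predicted wide, whereas the activated protein C form tends to be narrow. If removal shifts either form, use the 390 endpoint for both, report the shift, and mention that real tail interactions are excluded. If nothing shifts, even in the finished set, either length works.

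Finish with 20 seeds at five models apiece for each form. Present any contrast as a hypothesis, since these counts are not equilibrium populations.

The scientist replies, "Why would the tail change the width? Is it prying the helices apart, and does your plan rest on that?"

The expert answers, "It probably does move them, but that is an inference, and in some forms it may only settle into a cavity that was open anyway. The plan holds in both cases, because predicting with and without the tail shows whether your distances change, whatever the mechanism. Run the 25 per form first, and queue the shortened pair as soon as you find an insertion."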